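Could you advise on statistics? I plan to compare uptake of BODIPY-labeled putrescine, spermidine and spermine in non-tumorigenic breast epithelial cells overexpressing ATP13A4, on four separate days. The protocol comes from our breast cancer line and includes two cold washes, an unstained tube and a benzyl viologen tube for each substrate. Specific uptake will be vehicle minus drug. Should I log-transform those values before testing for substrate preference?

Before choosing a scale, consider what you are calling specific. You have equated it with sensitivity to a drug whose effect is known from another cell type. Such sensitivity can belong to the cell's delivery route rather than to the transporter at the end, and so need not follow the transporter into a new host.

That may be why benzyl viologen cuts native uptake in a breast cancer line yet leaves your kind of overexpresser unaffected, though the mechanism is unsettled. Expect your differences to scatter around zero, with some negative and impossible to log. You would be ranking noise, while missing increases of roughly tenfold to sixtyfold.

Change the inputs first. Add parental cells and the inactive D486N mutant, and define specific uptake as wild-type vehicle minus mutant vehicle, after subtracting background. For the drug tubes, switch to the spermidine analog MGBG, methylglyoxal bis(guanylhydrazone), which competes for uptake and lowers it for all three probes. Give 10 µM for 30 minutes before a two-hour incubation with 1 µM probe, and confirm that the cells stay viable. You can then log the genetic differences, with day as a blocking factor, and report separately what fraction of each is removed by MGBG.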